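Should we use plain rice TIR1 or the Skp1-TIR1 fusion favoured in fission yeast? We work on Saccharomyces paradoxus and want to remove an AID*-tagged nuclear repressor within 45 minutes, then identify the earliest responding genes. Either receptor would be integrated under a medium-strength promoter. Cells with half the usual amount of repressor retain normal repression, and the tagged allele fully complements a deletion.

Damage from the tag would be most people's first concern, and your complementation settles that well enough.

What makes the choice awkward is that one option's credentials come from a distant relative. An engineered advantage need not travel between species, even when the reasoning behind it sounds universal, and it may become a penalty.

If the fusion carries such a penalty in your cells, repressor will remain at 45 minutes. Direct targets will respond weakly or not at all, and drop off your list.

I would start with plain TIR1. In your organism's close relative S. cerevisiae, it clears nuclear reporter in around 20 minutes, while the fusion takes around 120, despite the idea that tethering aids assembly. Plain TIR1 does lower the uninduced level by about 30%, where the fusion holds it steady, but your repressor should tolerate a loss of that size.

Because the cause is unknown, the same ranking in S. paradoxus is only a suspicion. Test both receptors with 1 mM NAA, measuring repressor every five minutes to your deadline, and compare starting levels with a tagged strain lacking any receptor. Keep plain TIR1 if it clears the protein in time and leaves at least half beforehand.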